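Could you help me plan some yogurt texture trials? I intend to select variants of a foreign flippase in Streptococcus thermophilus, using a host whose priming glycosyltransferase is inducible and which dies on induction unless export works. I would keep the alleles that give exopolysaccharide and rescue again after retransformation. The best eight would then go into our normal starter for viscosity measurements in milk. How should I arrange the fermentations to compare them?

Settle which eight first. Most pneumococcal Cps23BJ flippase variants selected with induced pathway entry fail with native entry, despite passing retransformation, so retest yours before booking fermenters.

Give your normal starter an inducible copy of its own flippase, and keep it on while placing each variant at the native locus. Spot dilutions on milk agar with and without inducer, alongside native and unmutated foreign controls. Where growth needs no inducer, delete the spare copy and confirm growth and polymer in milk. Choose up to eight of those strains, and run replicate fermentations beside the unmodified starter.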